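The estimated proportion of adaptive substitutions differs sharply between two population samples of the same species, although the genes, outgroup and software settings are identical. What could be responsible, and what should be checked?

The likeliest cause is different demographic history. The samples share nearly all their divergence from the outgroup, so the gap almost certainly comes from polymorphism. A bottlenecked population carries proportionally more slightly deleterious amino acid variants, which lowers alpha without any difference in adaptation.

Compare the four MK counts, synonymous diversity and frequency spectra. If excluding variants below about 15% or using asymptotic MK closes the gap, deleterious variation is probably responsible.

Next, check sampling and data quality. Subsample to equal size, use only sites callable in both, and run a PCA and kinship check for admixture, relatives or misidentified individuals. Excess singletons in one batch suggest errors and call for joint recalling.

Bootstrap the difference over genes. If it persists, fit each population in polyDFE or Grapes before interpreting it biologically.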